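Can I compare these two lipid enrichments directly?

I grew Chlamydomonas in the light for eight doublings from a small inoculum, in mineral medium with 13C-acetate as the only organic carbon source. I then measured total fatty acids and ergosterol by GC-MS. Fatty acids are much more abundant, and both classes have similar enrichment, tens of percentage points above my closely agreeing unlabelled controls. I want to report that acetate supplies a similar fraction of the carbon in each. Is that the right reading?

Enrichment tells you what fraction of a pool's carbon came from tracer, once natural abundance is subtracted. It becomes hard to read when a large stock of old or scavenged lipid pushes the excess down into control scatter. That is probably why serum-fed trypanosomes show flat fatty acids while incorporating about as much acetate there as into sterols, and why they call for 14C.

Your medium offers no lipid to scavenge, and eight doublings leave the inoculum at under 1% of the biomass. Essentially all of both pools was made during labelling, and both signals are far above background. Your reading is right, and you have no need for a radioactive tracer.

For each class, calculate the acetate-derived fraction as (sample 13C fraction minus control fraction) divided by (feed acetate 13C fraction minus control fraction). Use carbon atom fractions, correct for carbon added during derivatisation, and report the spread among replicate cultures. Similar values support your sentence as written. Should you also want amounts, multiply each fraction by its pool's carbon, which is valid because both excesses are well measured.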